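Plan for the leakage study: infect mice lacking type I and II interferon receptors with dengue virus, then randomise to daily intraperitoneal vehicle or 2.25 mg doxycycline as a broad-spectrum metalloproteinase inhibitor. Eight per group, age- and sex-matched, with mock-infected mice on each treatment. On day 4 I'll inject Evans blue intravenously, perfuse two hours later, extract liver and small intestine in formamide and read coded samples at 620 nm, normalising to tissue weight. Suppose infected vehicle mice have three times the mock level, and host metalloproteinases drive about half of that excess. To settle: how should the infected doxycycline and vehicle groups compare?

With mock leakage set at 1, infected vehicle mice sit at 3. Metalloproteinases account for half of the 2-unit excess, so complete inhibition would leave 2.

If this study misled despite good controls, the cause would probably be something doxycycline does only during infection. Peritoneal irritation is plausible at roughly 100 mg/kg, but should show in the treated mock mice. An antiviral effect would not. However, inhibiting dengue in culture takes roughly tens of micromolar drug, and doxycycline is largely protein-bound and cleared over hours in mice. Free drug might approach that range after each injection, but is unlikely to stay there long enough to greatly restrain replication in animals without interferon signalling. The same troughs could leave metalloproteinase inhibition incomplete, although doxycycline also reduces production of these enzymes.

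The mock groups would also miss an antibacterial benefit. If infection damages the gut barrier, escaping bacterial products could amplify leakage, and doxycycline could lessen this. To change the prediction substantially, that route would have to drive much of the metalloproteinase-independent leakage, which nothing given establishes. Both additional actions would lower leakage, so they bear more on attribution than on direction.

Infected doxycycline mice should therefore have less Evans blue per gram, at roughly twice the mock level, or about a third below infected vehicle mice. Partial inhibition would give a smaller reduction. Day 4 viral loads and a non-antibiotic inhibitor would be needed only to go further and assign the protection specifically to metalloproteinases.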